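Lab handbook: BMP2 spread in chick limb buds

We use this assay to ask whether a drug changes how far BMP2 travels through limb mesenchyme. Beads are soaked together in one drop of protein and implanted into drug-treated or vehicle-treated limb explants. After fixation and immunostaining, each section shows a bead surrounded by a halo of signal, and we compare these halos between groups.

Measure the bead itself before crediting a weaker halo to the tissue.

1. Fix both groups at several times, such as one, two and four hours, because a faint halo may have been bright earlier.
2. Measure a thin, unsaturated band just inside each bead's edge, subtracting blank-bead background. Treated tissue can deplete beads despite identical loading.
3. Compare halos only at times when bead signals match, and report any depletion. Later differences mix source and tissue effects.
4. Avoid dividing by final bead signal, because halos also reflect earlier output.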